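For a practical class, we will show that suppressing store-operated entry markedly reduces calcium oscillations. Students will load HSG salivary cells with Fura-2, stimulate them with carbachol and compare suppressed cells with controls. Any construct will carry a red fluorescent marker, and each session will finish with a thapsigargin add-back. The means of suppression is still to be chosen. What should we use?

Patchy transfection need not spoil the class, because the marker identifies expressing cells. The usual choice, a dominant-negative pore mutant, does rely on hindering a pathway whose remnant might still drive a sensitive response. That becomes a problem when enough remains to keep the response going. It happens in HEK293 cells, where ORAI1-E106Q flattens the add-back but spiking can continue, probably on influx below detection.

These, however, are HSG cells given carbachol, in which E106Q largely stops oscillations, much as calcium-free buffer does. A marked reduction is all that the class requires, so the usual choice serves.

1. Transfect with marked ORAI1-E106Q, or with the marker alone.
2. Choose a carbachol dose at which most controls oscillate.
3. Record marked cells, then run the add-back.
4. Compare response types and spike frequencies, expecting little sustained spiking with the mutant.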